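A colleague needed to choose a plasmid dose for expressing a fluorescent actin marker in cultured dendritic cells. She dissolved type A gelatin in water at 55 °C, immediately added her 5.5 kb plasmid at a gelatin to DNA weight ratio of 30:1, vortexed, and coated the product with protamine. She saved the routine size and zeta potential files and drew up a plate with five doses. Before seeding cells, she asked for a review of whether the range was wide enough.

The dose range cannot be judged until the carrier is right. The main fault is that the DNA went into hot gelatin. Although the powder needs heat to dissolve, particles assembled at 55 °C come out more than twice as large and much more varied than those assembled at 37 °C. Size affects settling and uptake, so a dose chosen with this batch may not transfer to the next. Loss of gelatin's helices above about 40 °C is a possible, unproven cause. She should start again as follows.

1. Dissolve the gelatin at 55 °C in purified water near pH 6, adding no salt. Prepare plasmid at 100 µg/mL in the same water.
2. Make gelatin dilutions spanning 20:1 to 100:1. The concentration needed is the ratio times the DNA concentration, so 30:1 takes 3 mg/mL.
3. Bring every solution to 37 °C and verify that the gelatin has cooled. This is the essential change. Whether 37 °C beats room temperature is less certain.
4. Add DNA to an equal volume of each dilution and vortex at full power for one minute.
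5. Measure diameter, polydispersity and zeta potential. Pick a ratio a little to either side of neutrality that gives 150–200 nm and polydispersity near 0.2. Never interpolate, because an aggregating neutral point can lie between good ratios.
6. Put the formed particles through four cycles of 30 minutes at 55 °C and 5 minutes at 0 °C. Heat now helps, apparently by gelling the complexes, and spares the DNA any chemical crosslinker.
7. Count cycled and uncycled particles by nanoparticle tracking before and after four hours in medium at 37 °C. Cycling should leave several times more, though over half may still be lost. The check matters because evidence is sparse and confined to 30:1.

She can then coat the cycled stock, size it again and run her doses. Since this recipe is based on one porcine gelatin, she should also confirm the best mixing temperature for her own.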